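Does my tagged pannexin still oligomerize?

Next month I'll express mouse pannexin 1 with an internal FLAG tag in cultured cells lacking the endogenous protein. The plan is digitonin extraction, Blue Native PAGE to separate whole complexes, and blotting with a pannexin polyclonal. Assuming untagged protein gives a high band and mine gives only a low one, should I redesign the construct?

Best answer: Keep it until you have also probed for FLAG. On native blots of overproduced, c-Myc-tagged P66, a bacterial channel, the polyclonal misses a mutant complex that anti-tag detects, and anti-tag misses another mutant that the polyclonal detects. Should that carry over to pannexin, which isn't established, you could discard a construct that assembles.

Check membrane delivery and digitonin solubility. Split each extract between two native blots, including untagged protein at matched expression and empty-vector cells. Use the polyclonal on one and anti-FLAG on the other.

A specific full-size band with either means that at least some assembles. Only low bands with both, while wild type assembles fully, point to defective assembly or stability. An entirely blank probe decides nothing, so try more antibody and longer exposure first. Record channel currents separately with the same controls.

Comment: Do people know why an antibody would skip a whole complex?

Reply: The cause is unsettled. Binding sites might be buried or disrupted in that form, or there might be too little of it for one antibody to pick up. A second probe is useful either way, so run both blots before recloning.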